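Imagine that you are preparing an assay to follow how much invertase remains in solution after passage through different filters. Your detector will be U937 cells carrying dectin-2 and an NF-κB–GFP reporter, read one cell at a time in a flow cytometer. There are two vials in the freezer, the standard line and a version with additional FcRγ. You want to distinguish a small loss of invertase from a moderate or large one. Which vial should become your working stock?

Most of you will reach for the FcRγ vial, and I can see why. Those cells glow more strongly and respond to about a fiftieth as much invertase. But they also glow when you give them nothing, and they are noisier. Picture the histograms for neighboring doses sliding into one another. If I hand you a cell and ask what dose it saw, your guess gets worse. In fact, the extra adaptor costs you nearly half the information, and neither the top of the curve nor its EC50 warns you.

The number you want is called channel capacity, and you get it like this. Thaw both vials. Give each line eight concentrations of invertase and a zero, and collect about a hundred thousand cells per line. Cut the fluorescence axis into bins. Now you have a table with doses as rows and bins as columns, which you convert to probabilities.

Take three entropies, each by the formula H = −Σp log₂p. The row totals give H(dose), the column totals give H(GFP), and the individual entries give H(dose, GFP). Add the first two and subtract the third. That is mutual information. Then let the computer reweight the rows, keeping the shape of each, until the answer can climb no higher. You have reached the capacity.

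Two bits of housekeeping remain. Chance patterns in a finite sample look like information, so draw resamples of several sizes N, plot their capacities against 1/N and read off the fitted intercept. Then jumble the dose labels and make sure the same procedure gives you essentially zero.

Now return to the filters. You need to separate small, moderate and large losses, so you want the line with more bits. Expand the standard line, and leave the brighter one out of this assay.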